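A parental control is supposed to isolate the effect of deleting a gene. One standard yeast parent, however, carries a broken nutrient-signalling gene, RIM15. This scarcely alters colony wrinkling by itself, but greatly strengthens the effect of certain deletions, so the deleted gene gets too much credit.

Sharing a defect between control and treated groups therefore does not cancel it. The background can determine how large a difference appears.

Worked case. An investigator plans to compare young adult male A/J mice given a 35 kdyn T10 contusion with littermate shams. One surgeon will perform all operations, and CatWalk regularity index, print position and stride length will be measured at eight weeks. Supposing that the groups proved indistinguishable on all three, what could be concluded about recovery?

The shams correspond to the yeast parent and the contusion to the deletion. Matching is excellent, but says nothing about whether the shared background is normal. The direction of any distortion has to be learned separately, and here it is toward understatement. Uninjured A/J mice have short strides, abnormal print positions and a regularity index of about 50%, where 80–90% is typical of C57BL/6. Mild contusion changes these little, probably because they are already poor. The null result would therefore not establish recovery.

There is no identified allele to repair, as there is in yeast, so the remedy is to suit the readout to the strain. For A/J, the primary outcome should be girdle support, calculated as 100 × time on only the forepaws or only the hindpaws / total time analysed. Four-paw support is secondary. Test both against shams in either direction, with and without adjustment for speed. Collect Basso open-field scores too, since a persistent deficit there alongside unchanged gait points to an insensitive gait measure.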